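## Routine medium can miss a mitochondrial deficit

When you compare respiration in young patient-derived and control neurons, the maintenance medium can decide whether you see a difference. Be wary of a negative result from cells grown with antioxidant-rich supplements such as complete B-27, because it could lead you to discard a useful disease model.

Presenilin-mutant human neurons induced with Ngn2 show no loss of spare respiratory capacity at day 12 in B-27 Plus medium. In a recipe based on B-27 minus antioxidants, their capacity falls below that of controls. This deficit is present by day 12 when miR-9/9* and miR-124 are co-induced. With Ngn2 alone, it is clear at day 20 but not at day 12.

The likely explanation is that antioxidants buffer the stress that sets mutant cells apart. Alternatively, the recipe's other changes, such as omitting NT-3 and tripling dibutyryl-cAMP, could create the gap.

## Try the reduced-antioxidant recipe from day 5

Induce Ngn2 with 2 µg/mL doxycycline for five days. Co-induce miR-9/9* and miR-124 for a day-12 readout, or allow until day 20 with Ngn2 alone. A microRNA construct without Bcl-xL works, though it is not known to be better than one with it.

On day 5, withdraw doxycycline and move both mutant and control lines into Neurobasal Plus containing:

- 2% B-27 minus antioxidants
- 1% CultureOne
- 1% GlutaMAX
- 20 ng/mL each of BDNF and GDNF
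- 200 µM ascorbic acid
- 300 µM dibutyryl-cAMP
- 0.5 µg/mL laminin-511 E8

Replace the medium every three days. Calculate spare capacity as maximal divided by basal respiration, after subtracting non-mitochondrial oxygen consumption from both.

## Compare both media in your own lines

Results differ between labs, so check this before committing. Split one batch of mutant and control neurons on day 5 between your usual medium and this recipe, then measure spare capacity and cell counts on days 12 and 20.

## Choosing a medium for your model

The effect is known for particular presenilin-1 and presenilin-2 mutants relative to non-isogenic controls. Whether routine medium reveals the deficit after day 12 is uncertain. For other lines, mutations, diseases or differentiation methods, run the same comparison before concluding that respiration is normal.

Make the reduced-antioxidant recipe your primary condition if it reveals or widens a deficit that holds on a repeat while controls stay healthy. Otherwise, keep your usual medium.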